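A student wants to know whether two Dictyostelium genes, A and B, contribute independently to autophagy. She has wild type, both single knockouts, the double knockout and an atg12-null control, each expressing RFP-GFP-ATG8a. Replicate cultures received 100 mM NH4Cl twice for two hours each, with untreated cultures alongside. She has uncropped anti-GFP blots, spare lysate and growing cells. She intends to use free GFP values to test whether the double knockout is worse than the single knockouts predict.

**Question 1. Which band should supply the numbers for her genetic test?**

**Answer.** The likely choice is RFP-GFP, near 54 kDa. In cells treated this way, ATG8a can be removed while the fluorophores remain linked, with no detectable GFP at 27 kDa. Treating the linked pair as a mere intermediate would leave every genotype near zero. Real defects would vanish, and normalizing to wild type would mean dividing by noise.

This expectation rests on a single construct and treatment, so she must verify it. She should calculate her fragment sizes with linkers, examine 20–100 kDa, and probe spare lysate for RFP and, if possible, ATG8a. The product should carry GFP and RFP only, whereas the roughly 70 kDa reporter carries all three. It should accumulate in treated wild type and be weaker without ATG12.

**Question 2. How does she get from bands to a test of independence?**

**Answer.** She subtracts background from both anti-GFP bands and computes, for each treated lane:

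C = RFP-GFP / (RFP-GFP + full-length reporter)

She also inspects 27 kDa, adding that signal above and below the line only if it exists and depends on autophagy. Next she divides each C by the matching wild-type value to obtain R. A simple multiplicative model of independence predicts:

R(double) = R(A knockout) × R(B knockout)

She compares observed and predicted values across replicates. A consistent departure suggests an interaction on this scale.

**Question 3. What must she check before drawing a conclusion?**

**Answer.** She should image treated live cells and divide red-only puncta by red-only plus yellow puncta. Genotypes should shift in the same direction as on the blot, though not necessarily as far. Some cleavage in the atg12 null is plausible because it still forms some autolysosomes. Finally, C is a suggested comparative index and may not be proportional to degradation rate. Her model is therefore tentative, especially if either single knockout already approaches background.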